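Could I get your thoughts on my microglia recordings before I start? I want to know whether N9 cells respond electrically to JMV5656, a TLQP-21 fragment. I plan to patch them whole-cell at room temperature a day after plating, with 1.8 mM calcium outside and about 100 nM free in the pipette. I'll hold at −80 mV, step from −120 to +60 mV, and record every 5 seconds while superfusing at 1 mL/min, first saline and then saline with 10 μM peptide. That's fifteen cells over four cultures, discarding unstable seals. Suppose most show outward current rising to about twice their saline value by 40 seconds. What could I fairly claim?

The comparison is each cell against itself, with the same voltage steps and pipette solution, so differences in cell size largely drop out. A doubling in most of fifteen cells, spread over four cultures, would be well beyond ordinary sweep-to-sweep noise in a stable recording.

I did wonder about the flow, since microglia have mechanosensitive channels and moving solution could open them. To mimic your result, though, the mechanical stimulus would have to change when the peptide arrives. Your cells are already being superfused at 1 mL/min during the saline period, and that gentle flow simply continues. Any current it produces is therefore part of the baseline you are dividing by, and it gives no reason for a doubling after the switch.

The timing is sensible too. Forty seconds allows for solution exchange and a signalling step, and sampling every 5 seconds gives you about eight points along the rise. Plot that time course with the saline baseline, and report the paired currents at a stated voltage, the current–voltage curves and how many cells responded in each culture.

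You could fairly claim that N9 cells respond electrically to 10 μM JMV5656, with outward current roughly doubling within 40 seconds in most cells under your recording conditions. Which channel carries it, and whether calcium is the link, would be the next questions.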